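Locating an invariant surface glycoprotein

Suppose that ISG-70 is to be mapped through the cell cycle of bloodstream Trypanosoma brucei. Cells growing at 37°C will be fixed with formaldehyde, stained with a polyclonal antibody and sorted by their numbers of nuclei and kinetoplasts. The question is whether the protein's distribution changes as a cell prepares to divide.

Fixing straight from the incubator seems the most faithful approach, but it leaves ISG-70, which lies beneath the VSG coat, undetectable. Triton does not recover the signal. Routine controls give no warning, because VSG still stains, as does tubulin in permeabilized cells.

The cells must instead be chilled, pelleted, resuspended and fixed cold. Dilute them immediately with five volumes of ice-cold buffer (PBS, pH 7.5, containing 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine). Centrifuge at 11,000 g for 2 minutes at 4°C, resuspend in ice-cold buffer, and add an equal volume of cold 6% paraformaldehyde. Hold at 0°C for 10 minutes. Follow the entire sequence, since the handling may itself help expose epitopes.

After two washes, settle the cells on poly-lysine. At room temperature, block for an hour in 5% BSA with 0.1 M methylamine, then apply primary antibody overnight and secondary for an hour. No detergent is needed. Establish specificity with a null mutant, and compare cell-cycle stages using only the cold preparations.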